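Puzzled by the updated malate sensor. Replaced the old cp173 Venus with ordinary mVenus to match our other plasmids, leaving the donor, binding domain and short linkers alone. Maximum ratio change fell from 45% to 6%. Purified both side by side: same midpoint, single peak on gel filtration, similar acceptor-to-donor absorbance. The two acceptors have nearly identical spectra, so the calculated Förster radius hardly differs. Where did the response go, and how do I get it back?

You almost certainly lost a favourable orientation between the chromophores. In cp173 Venus the chain enters the barrel at a different place, so the acceptor sits at a different angle, and somewhat different distance, from ordinary mVenus on the same linker. The calculated Förster radius hides this because it assumes freely rotating dipoles, with an orientation factor of 2/3, whereas the real value can lie anywhere from 0 to 4. Short linkers restrict that rotation, and much of your 45% probably came from reorientation on binding. Your controls already argue against altered binding, aggregation or poor maturation.

The fix is to put cp173 Venus back, with exactly the original junction residues. If the aim was a monomeric acceptor, introduce A206K (standard GFP numbering) into the cp173 version and test it beside the original.

That comparison also checks the other plausible contributor. If the old acceptor lacked A206K, weak association with a GFP-derived donor may have boosted FRET in one state, and mVenus would have disrupted it. This contact is within one molecule, so gel filtration would not reveal it. If monomeric cp173 keeps its response, geometry was the explanation. If it drops, the contact matters and you should keep alanine at 206. Making mVenus K206A in parallel tests the same idea from the other side.

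While you clone, compare emission spectra of the two existing proteins with no malate and with saturating malate, exciting the donor and holding pH constant. Neutralise the malate stock, since acid dims Venus. The spectra will show whether the new sensor is stuck at high or low FRET, and so whether to try lengthening or shortening the linker first.

If you must use ordinary mVenus, pair it with each circularly permuted donor you can get, since that changes the angle from the other side and the best pairing is hard to predict. Then make 10 to 20 variants that add or remove one residue at a time at the acceptor junction, because each step can turn the barrel appreciably. There is no guarantee of recovering 45%, though, and since both acceptors work with the same filters, matching your other plasmids is unlikely to be worth that effort.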